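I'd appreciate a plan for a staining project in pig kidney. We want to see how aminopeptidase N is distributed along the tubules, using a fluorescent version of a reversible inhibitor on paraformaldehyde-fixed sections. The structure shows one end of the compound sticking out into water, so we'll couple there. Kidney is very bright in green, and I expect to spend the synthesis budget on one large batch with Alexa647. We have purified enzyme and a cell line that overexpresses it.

The customary route is to find an exposed position and attach the dye with the quietest background, but that assumes the dye leaves binding alone. Even there, a dye can raise or lower an inhibitor's potency tenfold or more, and some conjugates stain live cells yet fail after fixation. Nobody can name the best dye for your compound without testing, so divide the budget.

1. Make a little of the Alexa647 conjugate and one or two alternatives, such as Alexa568 and Alexa488.
2. Titrate them and the unlabeled parent against your enzyme in a single assay, since values from different methods compare poorly.
3. Give live and fixed overexpressing cells the same stain, with and without excess parent added beforehand.
4. If only live cells show blockable staining, try a different dye. If neither does and potency has fallen, try changing the dye or linker. For unblockable signal, reduce the probe and examine unstained cells.

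Take the successful candidates to fixed kidney, with competed sections and knockout tissue if obtainable, and scale up the one with the best specific contrast.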